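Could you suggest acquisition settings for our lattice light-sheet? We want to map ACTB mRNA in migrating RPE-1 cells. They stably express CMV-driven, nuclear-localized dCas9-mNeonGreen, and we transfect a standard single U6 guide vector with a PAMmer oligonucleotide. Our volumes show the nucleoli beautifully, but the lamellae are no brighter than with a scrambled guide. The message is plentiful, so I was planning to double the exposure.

Change the guide vector first, because longer exposures cannot reveal RNA that was never labeled. Your cells probably make far more dCas9 than one cassette can load, and empty protein gathers in nucleoli.

Assemble a plasmid carrying six complete units of U6 promoter, ACTB spacer, scaffold and terminator, joined through unique linkers. Keep delivering the PAMmer. Your present line can work with this, although doxycycline-inducible dCas9, turned down until guide-free cytoplasm is dark, gives less background. Tune the microscope once cytoplasmic signal exceeds that of a six-copy scrambled control.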